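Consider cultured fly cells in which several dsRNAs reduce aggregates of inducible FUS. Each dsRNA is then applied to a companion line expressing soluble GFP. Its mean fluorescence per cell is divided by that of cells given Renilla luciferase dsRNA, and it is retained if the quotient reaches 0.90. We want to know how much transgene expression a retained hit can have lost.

Let untreated, induced cells give signal S. A hit leaves a fraction h of this, and the control leaves a fraction c. The measured quotient is therefore R = hS/(cS) = h/c.

Reading R as h assumes that c = 1. However, a foreign sequence can silence a host gene needed for expression through one short match. Whenever h = c, R equals one, however low both are, and further replicates only sharpen that misleading value.

Retaining R ≥ 0.90 means retaining h ≥ 0.90c, so the greatest accepted loss is 1 − 0.90c. A hypothetical c of 0.7 permits a 37% loss.

Because R cannot supply c, and the sparse evidence offers no typical value, we must measure it. Induce untreated, Renilla-treated and unrelated-control wells together in independent experiments, and estimate each control's ratio to untreated cells with a confidence interval.

If both ratios are well within 10% of one, R stands. Equally low ratios suggest a general dsRNA effect, so keep dose-matched controls. If Renilla alone is low, use h = cR provisionally, then remeasure GFP and FUS aggregation against a validated control.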